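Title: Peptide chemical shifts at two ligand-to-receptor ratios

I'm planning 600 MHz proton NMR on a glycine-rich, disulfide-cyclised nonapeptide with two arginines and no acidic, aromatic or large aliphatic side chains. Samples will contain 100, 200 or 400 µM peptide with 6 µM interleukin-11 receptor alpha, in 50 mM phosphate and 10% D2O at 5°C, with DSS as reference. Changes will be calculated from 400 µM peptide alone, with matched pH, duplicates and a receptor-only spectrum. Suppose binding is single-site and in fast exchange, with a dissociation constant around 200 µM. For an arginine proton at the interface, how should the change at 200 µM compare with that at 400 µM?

In fast exchange, the shift change follows the fraction of peptide bound. With peptide in large excess, that is approximately the receptor concentration divided by the sum of Kd and peptide concentration. At 200 µM, the receptor is half occupied, so 3 µM peptide, or 1.5%, is bound. At 400 µM, it is two-thirds occupied, so 4 µM, or 1.0%, is bound.

Self-association could interfere, because your 400 µM reference would then differ from the more dilute samples even without receptor. A change of around one percentage point in oligomer fraction could compete, requiring a dimer dissociation constant of roughly tens of millimolar or tighter, with shifts as large as those on binding. That seems unlikely for a small cationic peptide with no acidic side chains or hydrophobic surface, whose fleeting contacts should barely perturb its shifts.

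The practical limit is precision. An illustrative bound-state change of 0.5 ppm gives roughly 4.5 Hz at 200 µM and 3 Hz at 400 µM, measurable for a sharp, resolved peak with your matched pH and referencing.

Expect the change at 200 µM to be about 1.5 times that at 400 µM, in the same direction. At 100 µM, it should be about twice the 400 µM value.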